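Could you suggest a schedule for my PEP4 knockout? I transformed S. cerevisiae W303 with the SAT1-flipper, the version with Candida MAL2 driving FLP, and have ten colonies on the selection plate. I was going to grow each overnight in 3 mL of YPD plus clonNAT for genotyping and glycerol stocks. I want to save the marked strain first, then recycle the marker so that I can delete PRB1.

Replace those overnights with patches on plates. While that cassette is integrated, W303 grows badly in clonNAT (nourseothricin) broth, and you could end up throwing away real knockouts. Dropping the drug is unreliable too, as MAL2 allows some excision even on glucose.

Today, streak your candidates and their parent on YPD agar with 10 or 75 µg/mL clonNAT at 28–30 °C. Continue with a dose that gives healthy transformants and no parental growth.

In two or three days, make a 2 × 2 cm patch from one colony of each on fresh selective agar.

A day or two after that, scrape part into 15% glycerol for the −80 °C freezer and part into water for DNA. Test both junctions, and include flanking primers to reveal any shorter, excised allele. Always wake these stocks on selective plates.

Once the marked strain is saved, grow it overnight in drug-free YP-maltose at 28 °C and plate on YP-maltose for three days. Streak colonies on YPD with and without 10 µg/mL clonNAT, and verify sensitive ones by PCR before tackling PRB1.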